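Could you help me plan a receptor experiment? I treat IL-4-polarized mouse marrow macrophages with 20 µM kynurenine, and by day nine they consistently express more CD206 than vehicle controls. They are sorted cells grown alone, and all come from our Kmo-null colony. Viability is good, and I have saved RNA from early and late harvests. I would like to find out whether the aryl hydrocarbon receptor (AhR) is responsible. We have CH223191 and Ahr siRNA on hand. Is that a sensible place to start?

Yes, start there. A nine-day response in ordinary macrophages would make me suspect quinolinate, which they make from kynurenine and which is thought to raise CD206 through NMDA receptors, Foxo1 loss and PPARγ. I would then ask you to block conversion and see whether quinolinate bypassed the block. Your cells, however, lack kynurenine 3-monooxygenase, the entry enzyme for that route, and no other cell type is present to supply it. Your effect already occurs with the route blocked, so go ahead with the receptor work.

1. Treat cells with vehicle or kynurenine, each with and without CH223191. Match the solvent across wells, add the antagonist about an hour beforehand and renew it at every feeding. Choose a dose that leaves the cells healthy for nine days.

2. Use your saved RNA to pick a responsive AhR target, such as Cyp1b1 or Ahrr. Confirm that the antagonist prevents its induction, since otherwise a negative CD206 result will tell you little.

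3. Repeat the comparison with Ahr siRNA and a nontargeting control. Check knockdown near the end as well as the beginning, because it can fade during a long culture.

4. Measure CD206 on live cells on day nine, using separate mice as replicates. Compare the kynurenine-induced increase within each condition, as losing AhR may shift the baseline.

5. If you intend to claim immunosuppression, wash the macrophages and add labeled, stimulated CD8 T cells. Begin around five T cells per macrophage and settle on a ratio where controls hardly affect division.

If both the drug and the knockdown remove the increase, you can report that it depends on AhR in these cells. If it persists despite effective inhibition, consider other targets or another metabolic branch. State the genotype with your conclusion, because wild-type macrophages may reach the same phenotype differently.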